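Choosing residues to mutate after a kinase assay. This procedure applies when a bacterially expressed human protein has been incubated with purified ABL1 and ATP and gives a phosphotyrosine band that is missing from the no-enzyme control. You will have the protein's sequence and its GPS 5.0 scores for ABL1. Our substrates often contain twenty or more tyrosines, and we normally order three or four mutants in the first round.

Use the ordinary strict cutoff here. Tightening GPS 5.0 tyrosine predictions causes trouble when the task is to tell kinases apart, because the surviving sites are increasingly shared, even across families. This reaction contains one kinase, so the source of the phosphate is already known. A site that also scores well for other kinases is still a good candidate, and there is no need to tune the cutoff for overlap.

1. Apply the high threshold, a 4% false-positive rate, because each false lead costs a construct and a purification.
2. Rank the remaining tyrosines by ABL1 score, favouring exposed or disordered positions, since the enzyme must reach the residue.
3. Relax to 9% only if too few candidates remain, as the extra sites have weaker support.
4. Change each chosen tyrosine to phenylalanine, which removes the acceptor hydroxyl with little change in shape.
5. Repeat the assay beside equal amounts of wild-type protein, so that a weaker band cannot be blamed on loading.
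6. Confirm the position by mass spectrometry, because a mutation can also reduce phosphorylation indirectly.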